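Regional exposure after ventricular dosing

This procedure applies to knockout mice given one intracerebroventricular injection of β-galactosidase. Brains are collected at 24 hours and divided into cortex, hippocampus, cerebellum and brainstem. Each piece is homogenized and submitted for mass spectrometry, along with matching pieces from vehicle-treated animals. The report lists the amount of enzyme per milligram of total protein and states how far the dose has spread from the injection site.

1. Confirm the endpoint, because it determines the schedule. Showing activity inside neurons by staining after a single dose requires waiting at least 48 hours, since earlier signal is mainly perivascular. This procedure measures total enzyme per region, which is detectable across the brain within a day, so that delay does not affect it.

2. Collect at the usual 24 hours. Enzyme contributes to the measurement whether it lies beside vessels, between cells or within them, so there is no need to wait for neuronal accumulation.

3. Dissect along consistent boundaries, clean the tools between regions and freeze the pieces promptly. Carryover from tissue near the injection could otherwise mimic spread.

4. Process vehicle samples in the same batch and normalize to total protein. This establishes background and makes pieces of different sizes comparable.

5. Investigate an absent signal by checking injection placement and assay recovery, because bulk enzyme should be present by now.

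6. Report the values as regional exposure, since homogenization removes information about cell type.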